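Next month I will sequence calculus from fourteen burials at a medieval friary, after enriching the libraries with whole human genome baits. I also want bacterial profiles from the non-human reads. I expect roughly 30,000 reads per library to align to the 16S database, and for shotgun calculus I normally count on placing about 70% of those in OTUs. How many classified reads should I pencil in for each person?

My reads will come through the human capture workflow, which roughly halves the OTU assignment rate in calculus, for unknown reasons. I should pencil in about 10,000, although shotgun arithmetic promises 21,000. The 16S proportion won't drop to warn me, and phylum proportions should stay similar. The lower rate could reflect added unassignable reads or lost usable ones. I'll process a few libraries identically before and after capture, at equal depth, and count unique assigned reads per million sequenced, duplicates included in the denominator. I'll try deeper sequencing only if that yield falls.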